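To rank bacteria by the activity of their detergent-like secretions, microbiologists mist a plate with oil and measure the halo around each colony. But halos also widen with how far the molecules travel. A strain with a modest halo can have the most active extract, probably because its product stays close to home.

Evolutionary biologists use statistical support to judge whether proteins are related. Yet slowly changing sequences can earn strong support as a group, probably because the fast ones are drawn together and leave them behind. In both fields, something besides the property of interest can raise the score.

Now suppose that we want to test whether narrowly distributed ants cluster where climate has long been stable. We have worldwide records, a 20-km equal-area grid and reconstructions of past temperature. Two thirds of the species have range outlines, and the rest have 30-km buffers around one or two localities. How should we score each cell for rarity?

Any such score will rest on an estimate whose size depends partly on how much evidence we have. Reward smallness, and we also reward ignorance. As mobility widens a halo and slowness can bolster a group, scarce records inflate rarity. With the customary weight of 1/A, where A is range area, an ant collected once counts 35 times as much as one occupying 100,000 km². Collecting sites become hotspots, and we end up using ancient climate to explain where entomologists went.

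So damp the weights, on a scale far larger than the buffers. The analogies can't tell you how much, but a working value for global ant maps is 1/(A + c), with c = 60,000 km², about twenty buffer areas. Sum these weights in each cell, and compare constants from zero to 120,000 km². For the climate test, use the smallest at which isolated specks largely fade while small, well-documented centers remain.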